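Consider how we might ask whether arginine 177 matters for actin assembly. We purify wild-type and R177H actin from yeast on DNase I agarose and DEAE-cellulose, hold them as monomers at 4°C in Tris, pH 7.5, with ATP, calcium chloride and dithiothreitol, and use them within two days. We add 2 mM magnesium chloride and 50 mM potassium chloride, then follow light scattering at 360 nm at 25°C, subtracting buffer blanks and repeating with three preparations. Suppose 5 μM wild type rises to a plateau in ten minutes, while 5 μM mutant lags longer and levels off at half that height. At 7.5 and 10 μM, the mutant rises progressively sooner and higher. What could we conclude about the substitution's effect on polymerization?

We could conclude that R177H impairs polymerization under these conditions, although the mutant can still assemble. Its longer lag suggests slower nucleation, and its lower plateau suggests a higher critical concentration, leaving more actin as monomer. Might the mutant's signal come from clumps, which also scatter light? We are using fresh protein kept in stabilizing buffer, and a salt-induced lag, rise and plateau, coming sooner and higher with more actin, is just how filaments behave. Moreover, any scattering from clumps would mean that the mutant made even less filament than we thought, so the defect would stand. Arginine 177 therefore matters for efficient assembly, and histidine cannot fully replace it.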